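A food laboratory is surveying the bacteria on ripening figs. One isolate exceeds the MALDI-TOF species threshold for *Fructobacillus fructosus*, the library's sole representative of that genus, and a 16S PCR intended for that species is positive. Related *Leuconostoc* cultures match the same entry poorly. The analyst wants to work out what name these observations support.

Scores reflect shared peaks, mostly from conserved proteins. Distant relatives share few and fail, while sister species may share most and pass. With no competing entry, a passing sister receives the listed name. Conserved primer sites can make PCR agree for the same reason. The observations therefore fit either species and support only "*Fructobacillus* sp."

Going further requires finer evidence, such as average nucleotide identity above 95–96% against the type strain, calculated both ways.

This argument gives no error rate, and practical evidence is sparse and inconsistent. Test it by scoring a confirmed nearest relative against your entry.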